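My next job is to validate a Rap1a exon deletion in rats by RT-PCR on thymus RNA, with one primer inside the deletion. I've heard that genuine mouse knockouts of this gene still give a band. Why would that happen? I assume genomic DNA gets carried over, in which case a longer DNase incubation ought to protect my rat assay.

More DNase won't remove the mouse band. Its source is known: two retrocopies, reinserted versions of the spliced message, make RNA carrying both primer sites. That isn't established here for rats, so I'll search rat assemblies with the spliced mRNA for intronless matches before choosing primers. Assemblies can miss copies, so any knockout band with a blank no-RT control gets sequenced beside wild type, after cloning if mixed. If it reads as parent, I'll recheck contamination, genotypes and the deletion. If it matches only an intronless locus, I'll continue with these rats.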